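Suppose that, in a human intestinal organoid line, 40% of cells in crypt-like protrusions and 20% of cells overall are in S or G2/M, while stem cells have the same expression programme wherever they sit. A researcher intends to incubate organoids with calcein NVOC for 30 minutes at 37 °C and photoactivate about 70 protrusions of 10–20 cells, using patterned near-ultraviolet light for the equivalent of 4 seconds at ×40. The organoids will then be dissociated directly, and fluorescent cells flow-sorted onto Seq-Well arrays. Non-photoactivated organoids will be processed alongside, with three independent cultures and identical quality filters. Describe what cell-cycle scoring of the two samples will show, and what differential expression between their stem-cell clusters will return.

Cell-cycle scoring should place about 40% of the photoactivated cells and about 20% of the whole-organoid cells in S or G2/M, a roughly twofold enrichment. Differential expression between the stem-cell clusters should return few or no significant genes, with no coherent location signature.

Photoactivation uncages calcein in the illuminated cells, so sorting recovers the protrusion population, while the untagged organoids supply the overall mixture. Seventy protrusions provide 700–1,400 cells before sorting and capture losses. With, say, 200 recovered per culture, sampling error on the 40% figure would be roughly 3–4 percentage points, well below the expected gap. The three cultures should be treated as the replicates.

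Only one sample receives near-ultraviolet light, so it is reasonable to ask whether a stress response could masquerade as a feature of location. That would require a damaging dose and time for transcripts to accumulate. These wavelengths are absorbed very weakly by DNA, the exposure lasts only seconds, and dissociation follows directly. Any response should be slight, and there is far too little time to redistribute cells through a cycle lasting many hours. The greater stress of dissociation is shared by both samples, as are the quality filters.

Comparing stem cells with stem cells removes the difference in cell-type composition, and their programme is the same everywhere. The protrusions will therefore stand out for their larger share of cycling cells, while their stem cells cluster with those from whole organoids.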